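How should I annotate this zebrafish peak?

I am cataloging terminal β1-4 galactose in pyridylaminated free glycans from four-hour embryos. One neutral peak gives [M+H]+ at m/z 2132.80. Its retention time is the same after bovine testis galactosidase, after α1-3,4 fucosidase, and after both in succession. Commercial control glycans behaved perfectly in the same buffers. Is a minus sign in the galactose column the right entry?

No, enter "resistant, unresolved." Your mass actually hints that the galactose is there.

Use [M+H]+ = 162.053 × Hex + 203.079 × HexNAc + 146.058 × dHex + 97.076. Your ion fits Hex7HexNAc3dHex2. With the single core GlcNAc common in free egg glycans, two Lewis x antennae and the core account for only five hexoses. The spare two could each be a β1-4 galactose attached to Lewis x galactose. Such caps withstand bovine galactosidase and protect the nearby fucose, which would explain all three unchanged traces. Ordinary controls never test this linkage between two galactoses.

Extra mannose or other branching could fit too, so look for a Hex2HexNAc1dHex1 antenna fragment by MS/MS. That supports a cap but leaves the linkage open. To settle it, find a β1-4-specific galactosidase that cleaves a known Galβ1-4Gal glycan. Run that enzyme, fucosidase, and galactosidase again, with inactive-enzyme controls and a mass check after each step. Alternatively, use authentic standards or methylation analysis and NMR. Change the entry to "present" once the linkage is demonstrated.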